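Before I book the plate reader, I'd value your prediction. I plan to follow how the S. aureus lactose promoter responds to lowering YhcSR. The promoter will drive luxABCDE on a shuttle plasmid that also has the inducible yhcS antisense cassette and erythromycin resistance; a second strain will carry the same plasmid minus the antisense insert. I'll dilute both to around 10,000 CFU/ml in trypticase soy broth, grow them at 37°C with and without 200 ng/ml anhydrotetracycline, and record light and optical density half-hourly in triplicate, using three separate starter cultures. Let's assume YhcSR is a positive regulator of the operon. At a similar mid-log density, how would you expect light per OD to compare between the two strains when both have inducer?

Starting from your inoculum, the cells will go through roughly ten or more doublings before mid-log. That gives the antisense ample time to act and dilutes both existing YhcSR and any luciferase inherited from the starter. Less activator should then mean fewer lux transcripts from the lactose promoter.

Transcripts could also arrive from elsewhere on the plasmid, particularly by readthrough from the induced tet promoter. That requires the right orientation and no effective terminator in between. To erase your effect, it would have to add enough extra light specifically in the antisense strain to replace what was lost. Your control carries the same backbone and receives the same inducer, so background should be largely shared. It is more likely to compress the difference than reverse it, although the lactose promoter's modest activity in glucose-containing broth makes the plasmid map worth a glance.

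The transcripts then become enzymes, which need oxygen, reduced flavin, ATP and NADPH to sustain light. Depleting an essential regulator could dim the cells metabolically, exaggerating the drop. Comparing growing cultures at matched density limits this, though you would want a constitutive lux control before assigning the entire fold change to the promoter.

I expect clearly lower light per OD in the induced antisense strain than in the induced control, with the two much closer without inducer. The antisense culture will probably reach mid-log later, so book a long enough run to compare them at the same blank-corrected OD.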